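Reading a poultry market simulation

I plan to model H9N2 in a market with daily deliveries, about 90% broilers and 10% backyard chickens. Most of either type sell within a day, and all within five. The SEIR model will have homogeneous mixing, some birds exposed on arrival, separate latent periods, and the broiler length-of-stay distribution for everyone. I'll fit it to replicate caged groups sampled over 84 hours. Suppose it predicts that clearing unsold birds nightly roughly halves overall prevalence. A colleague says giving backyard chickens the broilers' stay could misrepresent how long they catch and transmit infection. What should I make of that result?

Take the result as a reasonable model prediction that nightly clearance roughly halves prevalence. The shared length of stay is unlikely to change it.

Your colleague's point would matter if backyard chickens lingered long enough to form a sizeable reservoir. Here they make up only a tenth of deliveries and, like broilers, mostly sell within a day and never stay beyond five. A modest error in their stay therefore affects a small share of infectious bird-hours, and their different latency is already modelled.

Clearance works by removing birds that would otherwise become infectious overnight and expose the next delivery, and those are mostly broilers. The remaining prevalence reflects infected arrivals and same-day spread.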